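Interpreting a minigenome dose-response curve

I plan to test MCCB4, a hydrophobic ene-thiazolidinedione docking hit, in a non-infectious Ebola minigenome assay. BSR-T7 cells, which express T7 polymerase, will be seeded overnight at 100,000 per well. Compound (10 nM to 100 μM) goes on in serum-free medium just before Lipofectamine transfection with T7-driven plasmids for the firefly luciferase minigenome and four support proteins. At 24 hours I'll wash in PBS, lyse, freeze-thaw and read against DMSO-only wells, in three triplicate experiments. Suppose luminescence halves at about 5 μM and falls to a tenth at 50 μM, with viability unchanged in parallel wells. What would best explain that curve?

Half the signal at 5 μM and a tenth at 50 μM imply a Hill slope near one, as expected for simple saturable inhibition. Aggregation or membrane damage often gives steeper curves, although shape cannot identify a target.

The ene-thiazolidinedione could act as a Michael acceptor and disable luciferase or T7 polymerase indiscriminately. However, such compounds are generally weak, reversible electrophiles, and this one must compete with millimolar glutathione. Reactivity broad enough to remove 90% of those activities should also harm the cells over 24 hours, yet viability is unchanged. Washing and dilution at lysis further reduce reversible luciferase inhibition, though selective interference remains possible.

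A hydrophobic compound present during lipofection could also reduce plasmid delivery. That is more credible at the highest doses than at 5 μM, where it would probably be a minor component beside the lipid.

The best working explanation is therefore inhibition of Ebola minigenome transcription or replication, with an EC50 near 5 μM. The curve does not establish binding at the docked site. Before claiming specificity, the same titration should be run on a directly T7-driven firefly reporter, which tests delivery, T7 polymerase and luciferase together and should stay largely flat.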